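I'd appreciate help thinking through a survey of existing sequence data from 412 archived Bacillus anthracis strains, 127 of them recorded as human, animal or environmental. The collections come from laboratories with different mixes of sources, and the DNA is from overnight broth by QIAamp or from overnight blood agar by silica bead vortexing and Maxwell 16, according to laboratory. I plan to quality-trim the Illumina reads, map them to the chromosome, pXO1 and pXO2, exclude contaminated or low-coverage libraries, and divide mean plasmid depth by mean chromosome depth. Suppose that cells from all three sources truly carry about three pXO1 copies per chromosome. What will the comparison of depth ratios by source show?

Let's start with what the ratio cancels. Sequencing effort and overall DNA yield affect plasmid and chromosome together, so they drop out. Anything that favours one molecule over the other remains, and because source is tied to laboratory, it could masquerade as a source effect.

Extraction is the obvious candidate. We would worry with alkaline lysis, or with a tiny plasmid that behaves very differently from chromosomal fragments. But both methods here purify total DNA, and pXO1 is about 182 kb, so it mostly breaks into fragments that bind and elute much like the chromosome. Differences in lysis efficiency mainly gain or lose whole cells, with both molecules inside.

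Now let's size it. As a rough illustration, a 10% protocol bias combined with a 50 percentage point difference in protocol use between sources shifts their means by only 0.15 copies. Producing a whole extra copy would take a bias of roughly 60 to 70%, which is implausible for these methods.

Broth versus agar could alter chromosome replication, but overnight cultures are mostly past rapid growth, and we have assumed equal true ratios. Library GC bias should also be modest, since pXO1 is only about three percentage points lower in GC than the chromosome.

So we should see overlapping distributions centred near three for human, animal and environmental strains, with scatter between strains and no substantial source effect. We can compare the 127 labelled strains as planned, including laboratory in the model so that a small offset is not overinterpreted.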